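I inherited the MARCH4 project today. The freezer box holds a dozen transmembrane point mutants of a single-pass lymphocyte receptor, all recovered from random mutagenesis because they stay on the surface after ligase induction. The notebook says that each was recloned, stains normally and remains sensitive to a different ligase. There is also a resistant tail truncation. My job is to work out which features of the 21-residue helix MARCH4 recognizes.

The natural first move is to put the hits on a helical wheel and circle a binding face. But I could draw a motif that does not exist. If the helix only has to be permissive, a new side chain might still spoil it, perhaps through tilt or oligomerization, though those mechanisms are unproven. None of the notebook's controls excludes this.

So my priority is one construct with valine at all 21 hydrophobic positions. I will leave the anchoring residues, both flanks and the tail lysines alone. It must assemble and reach the surface about as well as wild type, or I cannot interpret it.

I will collect geometric mean staining with MARCH4 (P), without it (M) and on receptor-negative cells (B), then compute 1 − (log P − log B)/(log M − log B). Wild type and the truncation give me my sensitive and resistant references.

Should the plain helix stay sensitive, the side chains I removed were dispensable, and the box probably holds interfering mutants. Should it resist MARCH4 yet respond to the other ligase, I have good grounds for a requirement. A polyleucine version would cover positions that were valine already.

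I also need to scan several residues beyond each end of the helix, in case recognition depends on them. Within the helix, I will judge positions by nonpolar and weakly polar changes. A real site should tolerate almost none, and positions three, four and seven away should show effects too. Dispersed hits that vary with the substitute would suggest interference.

Only if the replacement resists will I add native residues back, watching for even modest rescue.

There is too little evidence to say how often point mutants mislead, and staining cannot show contact or whether the proteins ever meet. Today I can write only that these substitutions are incompatible with downregulation.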